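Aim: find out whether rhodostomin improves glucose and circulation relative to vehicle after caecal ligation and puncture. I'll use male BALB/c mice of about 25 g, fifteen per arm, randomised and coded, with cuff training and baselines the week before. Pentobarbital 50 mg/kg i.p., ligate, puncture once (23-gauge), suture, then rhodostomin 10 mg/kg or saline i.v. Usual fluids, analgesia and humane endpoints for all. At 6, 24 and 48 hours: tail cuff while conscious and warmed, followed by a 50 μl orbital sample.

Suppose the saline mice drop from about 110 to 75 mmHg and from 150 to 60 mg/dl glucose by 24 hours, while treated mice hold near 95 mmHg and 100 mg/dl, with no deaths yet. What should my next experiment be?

Anaesthesia, laparotomy and bleeding can all shift pressure and glucose, so could they have produced this result? Pentobarbital's effects should be largely gone by 24 hours. Only one 50 μl postoperative sample precedes that pressure reading, roughly 3% of a blood volume of about 1.8 ml. These are unlikely causes of a 35 mmHg fall with glucose at 60 mg/dl, which is typical of septic mice. More decisively, both randomised arms undergo the same procedures, so their shared effects cannot explain the gap. Any extra bleeding from rhodostomin's antiplatelet action would tend to lower pressure in treated mice and narrow it.

Sham animals would apportion the fall between surgery and sepsis, but my question is drug against vehicle. Given ordinary scatter with fifteen per arm, advantages of 20 mmHg and 40 mg/dl mean that rhodostomin improves both measures. With no deaths, selective loss of the sickest mice has not distorted the comparison either.

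I'll finish the 48-hour readings and move on to whether the benefit lasts and matters. The next experiment should be a randomised, coded seven-day survival study using the same model, supportive care and humane endpoints, sized for the expected control mortality. It should compare saline, rhodostomin 10 mg/kg at closure and rhodostomin delayed by about six hours, with a satellite group at 24 hours for lactate, creatinine, cytokines and bacterial counts.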